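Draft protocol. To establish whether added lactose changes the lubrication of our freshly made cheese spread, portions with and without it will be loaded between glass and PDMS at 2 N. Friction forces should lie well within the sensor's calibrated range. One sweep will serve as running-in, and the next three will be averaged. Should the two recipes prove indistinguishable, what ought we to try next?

Comments. An insensitive sensor would be the usual suspect, but your forces are comfortably within its range.

Notice that the preparatory step is performed on the sample as well as the apparatus. Conditioning of that kind can erase the property under study before recording begins, leaving different materials looking reproducibly alike.

Your discarded sweep probably coalesces fat into a film that lowers friction thereafter, to an extent that varies between recipes. A null result could thus mean only that the broken emulsions are similar, and you might dismiss a real lactose effect. The curve closest to your fresh product is the one being thrown away, so try this:

1. Load a new aliquot for every replicate, with equal resting times and no running-in.
2. Record three ascending sweeps, and compare recipes on the mean first sweep, with standard deviations across aliquots.
3. Average sweeps two and three separately, using the fall in peak friction to assess shear stability.
4. Repeat with a stable Newtonian oil on fresh pins. If it drifts similarly, condition and clean the pins before loading any spread.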